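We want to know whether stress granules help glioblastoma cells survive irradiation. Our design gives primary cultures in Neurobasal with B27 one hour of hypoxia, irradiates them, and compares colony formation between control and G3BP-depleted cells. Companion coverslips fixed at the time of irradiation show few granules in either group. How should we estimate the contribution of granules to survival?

Rinse both groups into serum-free, pyruvate-free, high-glucose DMEM with glutamine an hour before hypoxia, then repeat the experiment.

The reasoning starts with the coverslips. A survival difference can reflect granules only if the groups differ in granules. That requires controls to assemble them, but Neurobasal supplies about 0.23 mM pyruvate, which can block hypoxic assembly. Depletion may therefore have had nothing to remove.

Because this inhibition has been little studied, verify it before irradiating: control cells should form granules under hypoxia, but few in air or with 1 mM pyruvate restored.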